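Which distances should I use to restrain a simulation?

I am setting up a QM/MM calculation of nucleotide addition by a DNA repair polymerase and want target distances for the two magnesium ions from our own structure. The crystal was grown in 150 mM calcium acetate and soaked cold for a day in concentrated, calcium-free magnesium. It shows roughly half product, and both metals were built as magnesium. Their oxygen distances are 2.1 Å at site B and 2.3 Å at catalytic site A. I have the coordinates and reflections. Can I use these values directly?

Crystallographic distances are averages over all the molecules at the moment of freezing. Your molecules began with calcium, and site A can remain around 70-80% calcium after such a soak, even once site B is all magnesium. Product collects throughout the soak, so it cannot tell you which ion was there at the end. Your 2.3 Å may therefore be largely a calcium distance, and imposing it on magnesium could distort the calculated barrier.

Go back to the reflections before choosing restraints. Rebuild A with calcium at 0.7 and magnesium at 0.3, and refine with a combined occupancy of no more than one and B-factors close to the surrounding ligands'. Leave B and the product fraction independent. Since that initial split is only weakly established, try others too. Then look for an anomalous peak at A, and for positive difference density or a low B-factor in your old model.

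If calcium is present, take your targets from a structure grown without it that has verified magnesium at A, or let the magnesium site relax computationally, expecting about 2.1 Å.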